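RNA quantification is meant to tell us how strongly each tumour expresses a gene. For scarce transcripts, two respectable pipelines can support different survival conclusions, possibly through how they assign reads.

Antibody modelling is meant to supply structures for predicting binding. Switch the building program, and a poor score can become useful, possibly because the first builder explored too few shapes. In neither field does resampling within one method reveal how much the method matters.

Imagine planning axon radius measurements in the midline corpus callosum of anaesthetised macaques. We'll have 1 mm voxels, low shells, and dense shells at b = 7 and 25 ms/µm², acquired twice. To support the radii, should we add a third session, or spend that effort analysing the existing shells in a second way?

A third session leaves the method untouched. Our estimator corresponds to the pipeline or builder, and more scans would merely tighten the interval around a possibly inflated radius.

Take the second route. Spherical-mean and spherical-variance radii have to agree if only one axonal compartment contributes, but in humans they can repeat well and stay apart. Glia may be why: variance eliminates somas, while simulated processes lift both estimates, usually the mean more. In macaques, that is a suspicion to test.

Estimate parallel diffusivity from the animals' own low shells, average to a signal-to-noise ratio around 100, and compare the radii segment by segment. A sound model should leave no systematic offset. If you find one that noise and reasonable diffusivities cannot explain, give both numbers as effective MR radii.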